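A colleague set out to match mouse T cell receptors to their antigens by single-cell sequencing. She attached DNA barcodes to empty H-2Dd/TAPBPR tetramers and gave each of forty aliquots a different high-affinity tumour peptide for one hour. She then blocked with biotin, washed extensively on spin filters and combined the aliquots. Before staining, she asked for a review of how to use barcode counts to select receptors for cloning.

The counts will identify antigens only if each barcode stays with its intended peptide, and this pool cannot guarantee that. Chaperoned H-2Dd takes up even tight binders slowly, so TAPBPR probably remains attached. Her washes could remove only what had already dissociated. The remainder weakens staining and catalyses further exchange, which could move peptides between tetramers and lead her to clone receptors under the wrong antigen.

She should remake the library from fresh barcoded aliquots, leaving each overnight at 4 °C with peptide in tenfold molar excess over monomer. Extra peptide or warmth is no assured substitute. After an hour at room temperature with tenfold excess biotin, each needs its own wash with about 1,000 volumes of PBS on a 100 kDa filter.

Only preparations that have lost the 45–50 kDa TAPBPR band on SDS-PAGE, judged against a no-peptide lane, should be pooled. Any others need longer loading, a binding check and another wash. The finished pool keeps for up to three weeks at 4 °C.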